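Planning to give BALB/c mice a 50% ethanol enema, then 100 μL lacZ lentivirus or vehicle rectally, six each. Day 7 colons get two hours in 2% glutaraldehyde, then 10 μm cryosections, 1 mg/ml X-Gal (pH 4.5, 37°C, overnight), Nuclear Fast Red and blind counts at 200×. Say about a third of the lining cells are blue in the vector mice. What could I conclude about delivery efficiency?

Let's follow the signal from the syringe to the count. Some vector leaks out or stays in mucus, and some enters cells exposed by the ethanol. By day 7, most transduced mature cells have been shed, so we are mainly looking for descendants of transduced crypt progenitors. Those cells make bacterial beta-galactosidase, which then has to survive fixation. Two hours in 2% glutaraldehyde is harsh and could cost us a good share of its activity, making us undercount.

Next we add X-Gal, which turns blue whichever enzyme cleaves it. The lacZ enzyme works best around pH 7 to 7.5 and poorly at 4.5. The mouse's own lysosomal beta-galactosidase works best at about pH 4 to 4.5, and colonic epithelium has plenty of it. Fixation may reduce that activity too, but an overnight incubation at 37°C gives whatever survives ample time. We have therefore chosen conditions that favour the host enzyme over the reporter. Could that account for a third of the lining? It easily could, and blind counting cannot tell the two sources of blue apart.

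So we should expect the vehicle colons to be blue too, quite possibly to a similar degree. Subtracting them would not rescue the estimate, because real transduced cells may go unstained or already be blue from the host enzyme. Even an excess in vector mice could reflect a lysosomal response to treatment.

We could conclude nothing reliable about delivery efficiency from that third, which is most likely largely endogenous staining. We should fix briefly in about 0.2% glutaraldehyde and stain at pH 7.5 to 8 with magnesium and ferri/ferrocyanide, checking that vehicle tissue is essentially blank and a known lacZ-positive sample turns blue. An antibody specific for the bacterial enzyme would confirm it. Only then would the blue fraction estimate the proportion of cells expressing the transgene at day 7.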